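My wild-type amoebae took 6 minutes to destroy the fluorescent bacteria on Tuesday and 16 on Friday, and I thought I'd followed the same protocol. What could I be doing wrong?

Possibly nothing. Killing times can vary twofold or more between days, and my best bet is that your amoebae were harvested at different densities. I'd check these in order:

- Friday's amoebae may have been more crowded. Assuming Dictyostelium, cells at 2 to 5 million per ml can destroy bacteria several times more slowly than those below 1 million, while moving and feeding normally. This may vary with strain, so check your counts for both days. Split them the day before, always harvest at the same counted density, and keep the time in buffer constant.
- The bacteria may have differed in age, which changes their resistance and brightness. Start from a fresh colony and fix the medium, growth time and washes.
- The stage temperature may have changed. Measure it beside the dish and aim for 21 to 23°C.
- The scoring may have shifted. Keep exposure and contrast fixed, and time each bacterium from its own engulfment.

First, rescore both movies blind and plot the individual times. With only 20 or 30 events, a few stragglers can move a mean considerably, so compare medians. If the whole distribution has shifted, test fresh and older bacteria against sparse and dense amoebae (say 0.7 and 3 million per ml) in one session, and see which the delay follows.

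If the variation persists, run wild type alongside every test strain at matched density, score about 100 bacteria each, and compare within days across at least three sessions.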